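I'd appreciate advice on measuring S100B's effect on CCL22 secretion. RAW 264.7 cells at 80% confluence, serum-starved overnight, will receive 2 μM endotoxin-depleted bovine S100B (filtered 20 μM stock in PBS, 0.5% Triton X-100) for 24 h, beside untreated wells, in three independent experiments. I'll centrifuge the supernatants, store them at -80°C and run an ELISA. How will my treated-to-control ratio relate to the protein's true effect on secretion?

A supernatant comparison only reflects secretion if both sets of cells stay comparably healthy. Micromolar S100B alone would not necessarily compromise that, but its buffer will. Going from 20 μM to 2 μM is a tenfold dilution, leaving 0.05% Triton X-100 in the wells. That is roughly 0.8 mM, about three times the critical micelle concentration, with no serum to bind any of it. The treated cells will be permeabilised and killed within minutes to an hour or so, while the untreated cells keep secreting for a day.

Treated supernatants will contain mainly whatever CCL22 was inside the cells at lysis, which is probably little. A Triton-matched control would simply give you two sets of dead cells. Use detergent-free S100B, or remove the Triton and recheck the protein concentration, then include a matched vehicle and measure viability at harvest.

As planned, your ratio will probably fall below one, even if S100B truly stimulates secretion. It will reflect detergent lysis and tell you nothing about the protein's effect.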